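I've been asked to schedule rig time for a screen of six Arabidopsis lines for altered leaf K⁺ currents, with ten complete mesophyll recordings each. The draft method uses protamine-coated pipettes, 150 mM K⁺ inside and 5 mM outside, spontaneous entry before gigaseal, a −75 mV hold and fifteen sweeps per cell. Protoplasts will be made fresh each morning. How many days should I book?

The booking depends on the fraction of attempts that last to the end, and I'm tempted to treat that as fixed. But every sample spends most of its time in an idle state that we choose. If that state wears it down, the failure rate is partly our own doing, and extra days just buy more failures.

Our idle state is −75 mV, applied to cells that have opened without sealing tightly. In these protoplasts, negative holding often makes inward current swell until the cell is gone. I couldn't have deduced that: it's one laboratory's experience, with no explanation or survival figures. Under the draft method I could underbook badly, then blame the losses on the digests or on a sickly line.

So I'll change the hold before counting days. The command will be 0 mV before contact and stay there until the current has dropped and steadied, usually inside ten minutes. I'll check resistance and access with small steps, and return to zero for 20–30 seconds between sweeps. K⁺ channels will remain open, which rules out ordinary leak subtraction. Settling plus fifteen sweeps comes to about twenty minutes, or twenty hours for sixty cells, before setup and failures. I'll book two pilot days at 0 mV and size the rest from their yield.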